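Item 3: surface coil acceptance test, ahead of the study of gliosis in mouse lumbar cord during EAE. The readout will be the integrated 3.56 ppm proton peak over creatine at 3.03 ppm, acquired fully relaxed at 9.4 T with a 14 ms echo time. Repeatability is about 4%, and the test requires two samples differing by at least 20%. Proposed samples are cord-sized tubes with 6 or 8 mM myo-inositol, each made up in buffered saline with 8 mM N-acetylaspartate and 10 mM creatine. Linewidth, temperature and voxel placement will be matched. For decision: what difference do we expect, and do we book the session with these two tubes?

At 9.4 T, the signal called the 3.56 ppm peak is a cluster of myo-inositol multiplets near 3.52 and 3.61 ppm, representing four protons. The creatine reference comes from three methyl protons. With creatine fixed at 10 mM, the ideal area ratios are about 0.80 and 1.07, so the 8 mM tube should read 33% above the 6 mM tube.

Does anything else in the tubes land in that window and dilute the contrast? Creatine's other resonance lies near 3.92 ppm, and N-acetylaspartate appears near 2.0, 2.5 to 2.7 and 4.4 ppm. Glycine and macromolecules would contribute in a living cord, but neither is present here, and ordinary phosphate-buffered saline adds no signal there. The inositol resonance at 3.27 ppm is also well clear of the creatine reference.

What happens to the spins between excitation and acquisition? Over 14 ms, the coupled inositol protons dephase somewhat and all the signals decay a little. That changes the absolute ratios, but by the same factor in both tubes, so it cancels in the comparison. Full relaxation between scans removes saturation as a source of bias.

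The surface coil's sensitivity falls steeply with depth, yet inositol and creatine are measured together in a uniform solution, with voxel placement matched. Matched linewidth and temperature mean that the same integration limits will capture the same fraction of each signal. While the second tube waits its turn, its contents will be stable, since creatine converts to creatinine far too slowly near neutral pH to matter in a session.

Could noise conceal the difference? If 4% is the standard deviation of one measurement, a comparison of two carries about 6% relative uncertainty. The expected separation is roughly five times that. An unlucky pair of readings could fall short of 20%, but the true difference meets the requirement whichever tube is the denominator, being 33% upward or 25% downward.

We should expect the 8 mM tube to give a ratio about one-third higher, and book the session with these two tubes as proposed.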